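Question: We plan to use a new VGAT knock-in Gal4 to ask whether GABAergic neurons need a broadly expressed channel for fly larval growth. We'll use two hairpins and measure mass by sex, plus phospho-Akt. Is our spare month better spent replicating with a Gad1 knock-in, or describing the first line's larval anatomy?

Best answer: One gene's expression is deciding which cells you alter. Such markers often turn up in unsurveyed populations, whose effects are then misassigned. In cold-exposed brown fat, a macrophage marker also catches dendritic cells, which probably explain most apparent macrophage division. Your driver could likewise overcredit GABAergic neurons.

Choose anatomy. The common VGAT-Gal4 and Gad1-Gal4 lines label different, incompletely GABA-positive larval populations, with growth-regulating insulin-producing cells (IPCs) in the former only. Matching sizes therefore needn't implicate the same neurons. Knock-ins may differ, so stain your reporter cross for GABA and Ilp2. If IPCs are labelled, test Ilp2-Gal4 knockdown even with normal phospho-Akt. Then subtract them using Ilp2-LexA and LexAop-Gal80, verify reporter loss, and check for restored mass.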